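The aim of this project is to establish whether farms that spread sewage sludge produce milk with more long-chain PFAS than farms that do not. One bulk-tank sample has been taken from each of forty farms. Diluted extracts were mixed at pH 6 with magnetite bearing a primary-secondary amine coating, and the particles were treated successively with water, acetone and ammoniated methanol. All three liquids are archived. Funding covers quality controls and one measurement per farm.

The farm comparison will use concentrations from the acetone fraction, shipped in fluoropolymer-free polypropylene. Acetone elutes long-chain PFAS from this sorbent without base, so following cartridge practice and measuring the ammoniated methanol would probably capture only residual amounts and could bury a real difference among non-detects. Because carry-over into that fraction has not been established, we will first assay all three liquids from blanks and spiked milk, with labelled standards added after elution. Once those controls confirm the choice, we will analyse the farm samples and compare the two groups.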